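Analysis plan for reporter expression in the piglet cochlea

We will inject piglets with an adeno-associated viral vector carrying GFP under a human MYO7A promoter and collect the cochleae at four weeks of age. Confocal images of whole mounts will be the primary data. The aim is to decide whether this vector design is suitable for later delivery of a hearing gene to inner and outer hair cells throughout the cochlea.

The primary outcome will be coverage by cell type and turn. In mice of the Myo7a::Actin-GFP line at six days, the standard promoter is active in inner hair cells but misses most outer hair cells, especially basally. Whether a human promoter does this in pigs remains to be checked here, and a pooled percentage would disguise such a gap.

We will first confirm that a ubiquitous promoter in the same capsid labels outer hair cells in every turn. Failure will prompt work on delivery before any verdict on the promoter.

A few test cochleae will then be counterstained for the hair cell marker MYO6 and imaged under identical settings. Coverage will equal GFP-positive hair cells divided by all MYO6-positive hair cells, calculated separately for inner and outer cells at the apex, middle and base.

Low signal in both types will trigger troubleshooting of the construct and detection. A shortfall confined to outer cells will trigger a trial of candidate Pou4f3 or Myo15 elements, scored identically and assessed for onset, off-target expression and hearing. We will advance only a design with adequate expression in all six categories.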